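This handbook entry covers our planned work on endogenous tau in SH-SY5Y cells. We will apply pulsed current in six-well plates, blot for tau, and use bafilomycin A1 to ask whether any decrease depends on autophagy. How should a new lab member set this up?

1. Prepare vehicle and bafilomycin wells for both stimulation and an identically handled sham. Stimulation can drop LC3-II in drug-treated SH-SY5Y cells to roughly vehicle level, so an unstimulated pilot can mislead.
2. Keep the drug present, and lyse when the pulses stop, as a precaution against markers rebuilding.
3. Blot LC3-II and subtract each matching vehicle value, since this rise is your evidence of inhibition.
4. Treat persistent tau loss as evidence against autophagy only if the rise is clear and undiminished under stimulation. Otherwise, leave the question open.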